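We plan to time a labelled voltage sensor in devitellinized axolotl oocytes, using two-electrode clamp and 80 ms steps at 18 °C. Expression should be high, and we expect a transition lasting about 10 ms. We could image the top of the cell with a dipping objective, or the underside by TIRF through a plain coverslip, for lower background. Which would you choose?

The two surfaces differ in their access to the bath. Wherever membrane lies tight against an insulator, charging current must squeeze in sideways, and the local voltage trails the command. Xenopus oocytes on glass do this even when the electrodes report a fast clamp. I suspect yours would too, making the sensor look too slow from below, so image the top.

If background forces you into TIRF, hold the membrane off the glass with a hydrated, conductive cushion thin enough for the evanescent field. Albumin reduces sticking but adds little space. High-molecular-weight polyethylenimine works for Xenopus, despite its positive charge. Coat clean glass for 30 minutes with the 750 kDa polymer at about 8.6 mg/mL in saline, rinse thoroughly and keep it wet. Before trusting it with axolotl, record underside steps with the voltage dye di-8-ANEPPS on coated and bare glass, and require charging several times faster than your transition.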